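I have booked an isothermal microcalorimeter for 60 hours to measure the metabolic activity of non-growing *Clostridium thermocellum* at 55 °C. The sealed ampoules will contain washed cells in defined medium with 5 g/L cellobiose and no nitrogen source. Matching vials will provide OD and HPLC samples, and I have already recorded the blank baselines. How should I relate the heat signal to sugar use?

You could mistake fading heat for low energy demand, when nitrogen starvation itself stalls fermentation after about 24 hours, perhaps by depriving enzymes of ammonium. Supply the normal urea and arrest growth through sulfur instead: leave out sodium sulfate and use 0.01 g/L cysteine. Start integrating heat once the matching vials plateau, after roughly one doubling. Divide by cellobiose fermented, meaning moles lost minus half the moles of glucose formed. Report successive intervals, as rates drop quickly at 55 °C. This medium is not widely tested, so first confirm how long activity lasts in vials.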